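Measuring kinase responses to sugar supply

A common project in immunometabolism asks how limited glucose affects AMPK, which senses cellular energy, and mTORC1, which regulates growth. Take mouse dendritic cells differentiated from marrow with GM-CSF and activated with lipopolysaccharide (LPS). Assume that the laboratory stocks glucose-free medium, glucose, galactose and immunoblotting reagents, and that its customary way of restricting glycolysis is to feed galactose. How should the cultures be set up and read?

Reduce the glucose and put no other sugar in its place. In these LPS-activated cells, low glucose activates AMPK and shuts down mTORC1. Galactose replacement slows glycolysis but produces neither change, so the customary medium would make both kinases appear unresponsive to shortage.

1. Prepare glucose-free RPMI with 10% dialysed serum, 1× MEM vitamins and 1× selenium/insulin/transferrin. Ordinary serum would bring glucose back in.
2. Add glucose to make a descending series, such as 10, 5, 2, 1, 0.5 and 0 mM.
3. Prepare another 10 mM portion with 20 nM rapamycin, which inhibits mTORC1 and defines its off signal.
4. Activate the cells with 100 ng/ml LPS for 8 hours.
5. Wash them and culture for 20 hours in the test media.
6. Confirm that the deprived cells are viable.
7. Blot phosphorylated S6 kinase (pS6K) and phosphorylated S6 for mTORC1, and phosphorylated acetyl-CoA carboxylase (pACC) for AMPK.
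8. Locate the threshold where pS6K and phosphorylated S6 drop towards the rapamycin level. Read rising pACC as AMPK activation.

The series reveals the response to shortage, although it cannot distinguish sensing of glucose from lack of fuel. Do not use the transcription factor HIF1α as a proxy for mTORC1. In these cells it fails to accumulate in both low glucose and galactose, even though mTORC1 stays active in the latter.

The mismatch is not established for other cells, stimuli or timings. For those, begin by measuring pS6K and pACC at the intended interval in 10 mM glucose, 10 mM galactose and no sugar, with the same controls. Titrate glucose if the last two differ, accept galactose for pS6K if both lower it alike, and look for residual glucose if neither does.

For the cultures described here, reserve 10 mM galactose for slowing glycolysis while mTORC1 keeps working, and answer the shortage question with the glucose series.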